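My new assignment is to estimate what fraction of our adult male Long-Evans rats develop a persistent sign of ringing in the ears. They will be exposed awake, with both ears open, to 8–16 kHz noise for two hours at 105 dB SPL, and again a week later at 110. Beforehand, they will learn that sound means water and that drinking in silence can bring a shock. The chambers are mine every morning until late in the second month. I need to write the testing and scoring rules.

My first instinct is to stop shocking after exposure, in case I teach the rats to ignore what they hear. But many keep their tinnitus-like licking through seven weeks of daily, mild, capped shock, and shams stay below the cutoff. Removing it would put me in an unestablished daily design. Spacing out shock-free sessions has its own cost: on evidence from few animals, shams then cross the baseline cutoff, which would inflate my fraction. Shock may be what holds them down, though daily practice could be.

So I need trained shams from the start, sharing the exposed rats' shock schedule and calendar.

A session will contain 50 silent trials shuffled among 200 sound trials from five bands, all 8 seconds long. Only sound earns water, on every third lick. I'll find the weakest 1-second current that gets each rat off the spout, usually 0.25–0.75 mA, and leave the first 2 seconds of silence unpunished. Final training will shock no more than half of silent licks, with a limit of ten per session. None of this changes after exposure.

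For scoring, I'll assign silent licks to the band that came before. Lick-free runs starting on a sound trial come out, or inactivity would pass for suppression. Four baseline sessions must average no more than one lick per silent trial in each band.

Counting early would make nearly every exposed rat positive. I'll count in weeks five to seven, requiring any one band to be consistently over that limit, and I expect about half to qualify.

Then I'll verify steady sound-trial licking and recovered thresholds in positives and negatives. Negatives should cross the limit three hours after salicylate (350 mg/kg intraperitoneally), but not after saline. Even so, I can't tell whether they recovered or relearned.

I'll keep the capped shock throughout and count against the one-lick limit, switching to the time-matched sham range if my shams exceed it.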